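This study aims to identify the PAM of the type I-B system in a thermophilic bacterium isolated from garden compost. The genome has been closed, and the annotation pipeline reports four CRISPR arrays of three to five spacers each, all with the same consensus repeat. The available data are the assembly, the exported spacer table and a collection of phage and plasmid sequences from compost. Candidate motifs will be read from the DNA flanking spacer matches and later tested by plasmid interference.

Before searching, we will stack distinct, consistently oriented spacers by each end and calculate the commonest base's frequency in every column. Any run of several nearly invariant terminal columns will be returned to the adjoining repeat, cutting where conservation collapses. One conserved base will not justify trimming.

This comes first because annotation of short arrays can leave repeat sequence in every spacer, even when all arrays agree. Each extra base adds about 0.75 mismatches, so real targets can fail filtering. A 5′ block also hides the PAM inside the supposed protospacer, where wider flanks cannot reach it.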